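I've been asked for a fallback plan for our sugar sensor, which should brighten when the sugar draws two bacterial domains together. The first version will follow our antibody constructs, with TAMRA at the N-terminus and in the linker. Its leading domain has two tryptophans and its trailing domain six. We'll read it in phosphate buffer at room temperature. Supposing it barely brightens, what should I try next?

My instinct would be to add more quenchers, but this design already stacks two possible kinds. A weak response can mean too little quenching, or plenty that the ligand never lifts. In the latter case, piling on more of the same achieves nothing.

My two dyes might hold each other dark even with sugar bound, as is suspected in rapamycin sensors. Meanwhile, the six tryptophans are far along the chain from the terminal dye. I could end up blaming the domains for a poor arrangement, though I can't assume that another pair's rules apply.

So my next construct will have only one dye, at the N-terminus, followed by about eight flexible residues and the six-tryptophan domain. The linker stays bare, and I'll try ATTO520. I'll measure equal concentrations without sugar, at saturation, and in 7 M guanidine hydrochloride with 100 mM DTT. If unfolding hardly brightens it, I'll change the dye or its position. If unfolding brightens it greatly but sugar doesn't, I'll work on release and add no quenchers.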